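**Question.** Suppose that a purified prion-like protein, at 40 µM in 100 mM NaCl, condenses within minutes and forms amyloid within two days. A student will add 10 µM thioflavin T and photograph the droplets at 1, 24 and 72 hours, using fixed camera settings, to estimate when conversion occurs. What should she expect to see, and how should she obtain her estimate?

**Model answer.** The plan uses the appearance of selected objects as a clock for a structural change in the whole sample. Unless the two are known to move together, the change may run to completion while that clock stands still.

She should expect fluorescent droplets in the first image, probably because the dense phase slows rotation within the dye. Counting these as amyloid would place conversion too early. At 24 and 72 hours, the droplets may be just as round and look no brighter, even though fibrils have formed. The reason is unknown, and other condensates may brighten, but if she insists on brightening she could miss conversion entirely.

Her estimate should come from whole-sample fluorescence, recorded every 15 minutes from mixing in a sealed plate at constant temperature. After subtracting a dye blank, she should calculate f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the fresh-condensate signal, extending the run if it has not levelled off. She should report the half-time, at which f = 0.5, across independent preparations. To confirm that the rise reflects conversion, she should examine fresh and aged samples by negative-stain electron microscopy for new, unbranched fibrils.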